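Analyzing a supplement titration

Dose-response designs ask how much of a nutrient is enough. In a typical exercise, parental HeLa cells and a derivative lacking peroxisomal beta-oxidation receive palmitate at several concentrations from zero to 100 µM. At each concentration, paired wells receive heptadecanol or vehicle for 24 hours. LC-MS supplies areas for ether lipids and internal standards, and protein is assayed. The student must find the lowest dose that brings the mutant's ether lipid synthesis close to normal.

Draw separate curves for phosphatidylethanolamine (PE) and phosphatidylcholine (PC). The tempting plot, total labeled lipid as a percentage of wild type at each dose, has two faults. Its numerator blends recovering ether PE with unresponsive ether PC. Its denominator sinks because palmitate markedly reduces wild-type ether PC labeling, while reducing ether PE only slightly. A dose read from that curve partly reflects a falling reference.

Build the primary curve from PE(O-39:7). In every well, multiply its area ratio to PE(14:0/14:0) by the standard amount and divide by mg protein. Subtract the vehicle partner at the same palmitate dose. Construct a secondary curve from PC(O-37:4) and PC(14:0/14:0) in the same way, using arbitrary units for both.

Choose the lowest dose at which mutant PE clearly exceeds its own zero-dose value and approaches wild type, displaying both the untreated and dose-matched references. Do not require PC to recover.

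The divergence is known only at 100 µM and 24 hours, so the shapes of both curves must be measured. Check that other labeled ether PE species support the chosen dose.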